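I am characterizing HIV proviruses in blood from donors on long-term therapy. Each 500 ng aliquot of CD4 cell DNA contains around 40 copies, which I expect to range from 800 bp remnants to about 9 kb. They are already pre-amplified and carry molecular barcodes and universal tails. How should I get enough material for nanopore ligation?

Run four ten-cycle rounds with LongAmp Taq and universal primers, extending for ten minutes at 65°C. Start with all the tagged product. Between rounds, purify with 1.0× beads, elute in 30 µl, and seed fresh mix with 10 µl.

You should get library quantities with bands throughout your range. Multiplying assumed efficiencies across forty cycles predicts that remnants will take over, but badly overstates the risk here, probably because each restart renews reagents and removes primer artifacts. Check a gel, and spend material on size fractionation only if long products are absent.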